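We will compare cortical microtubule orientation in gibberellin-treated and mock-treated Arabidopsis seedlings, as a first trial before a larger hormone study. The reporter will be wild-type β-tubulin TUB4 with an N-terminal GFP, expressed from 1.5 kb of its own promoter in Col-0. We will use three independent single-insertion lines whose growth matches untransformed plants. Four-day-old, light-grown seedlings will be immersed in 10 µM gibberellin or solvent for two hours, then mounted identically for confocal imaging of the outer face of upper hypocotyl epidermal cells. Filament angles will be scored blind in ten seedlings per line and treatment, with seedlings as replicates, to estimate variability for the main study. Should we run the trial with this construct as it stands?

The first thing I'd wonder about is the tag, since altered tubulin can skew arrays and twist organs. But an N-terminal fusion is chiefly a concern on α-tubulin, where it can disturb the contact that stimulates GTP hydrolysis. Yours is on wild-type β-tubulin, diluted among the endogenous isoforms, and three independent lines grow normally. That argues against a disturbance large enough to spoil a comparison within each line.

Then, will there be enough signal? A 1.5 kb native promoter could be dimmer than a strong constitutive one, but TUB4 is broadly expressed, and these microtubules lie just beneath the outer wall, about the easiest place to image. Brightness is something the first few trial seedlings will show you anyway.

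What about timing? Microtubules grow a few micrometres per minute across cells roughly 10 to 20 µm wide, so two hours allows many rounds of turnover and time for the array to reorient. The cuticle slows uptake, but 10 µM is a generous dose, and tiny seedlings will hardly deplete the bath. Light-grown hypocotyls also have room to respond, because their gibberellin signalling is restrained. Immersion and mounting can shift orientation themselves, but both groups get the same handling.

That leaves the numbers. Neighbouring cells can differ widely, but you're scoring blind and counting seedlings as replicates, so thousands of filaments won't inflate your sample size. Ten seedlings give a standard deviation with roughly 25% relative error, falling to about 10% if all six groups are similar enough to pool. That is adequate for sizing the main study, even if the hormone effect proves small.

Yes, run the trial with the construct as it stands.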